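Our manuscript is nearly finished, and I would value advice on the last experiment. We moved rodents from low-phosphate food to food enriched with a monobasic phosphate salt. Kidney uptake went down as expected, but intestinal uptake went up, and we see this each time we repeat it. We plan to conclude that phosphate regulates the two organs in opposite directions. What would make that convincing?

You need to see the same rise when the foods have equal pH. About four-fifths of dihydrogen phosphate releases a proton at blood pH, so each repeat has tested phosphate plus acid. Neither the kidney response nor a sodium control separates the two.

Make a new diet with the same phosphorus content, supplied as mixed salts. The dibasic share in moles is approximately 1/(1 + 10^(pKa − pH)), taking pKa as 7. Aim for pH 7.2. Stir equal weights of each finished food into equal volumes of water, then adjust the new diet and the low-phosphate base until their readings coincide.

Feed these two and your original diet concurrently, with cations, feeding hours and sampling times held equal. Record consumption, urine pH and blood bicarbonate. Measure transport itself, since transporter abundance may not follow it.

Your conclusion gains support if both enriched foods raise intestinal uptake. It may not survive, as the rise can be absent with matched food. However, published findings conflict and no acid mechanism is established, so let this test decide. Until then, name the salt in your claim.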